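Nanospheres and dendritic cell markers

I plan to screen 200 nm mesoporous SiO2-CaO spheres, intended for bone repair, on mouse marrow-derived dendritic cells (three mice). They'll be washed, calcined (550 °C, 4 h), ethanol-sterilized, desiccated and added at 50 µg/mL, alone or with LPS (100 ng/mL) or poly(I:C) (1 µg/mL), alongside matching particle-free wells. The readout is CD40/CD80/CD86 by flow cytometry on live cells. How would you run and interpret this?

Dendritic cells respond to traces of endotoxin, so let's first ask whether our spheres could carry any. Ethanol wouldn't remove it, but four hours at 550 °C far exceeds standard depyrogenation at 250 °C for 30 minutes, and also burns off organic template. Contamination would have to arrive afterwards, which is unlikely with pyrogen-free ethanol, water and vessels.

Could dissolving glass alter the medium enough to matter? If we assume roughly 10 to 20% CaO by weight, complete dissolution adds about 0.1 to 0.2 mM calcium. That is modest, and buffered medium should absorb the accompanying alkalinity. Any response to released ions is also part of the material's real behaviour.

Could the spheres bind the agonists and change their delivery? Silica, LPS and poly(I:C) are all negatively charged, and serum proteins compete for the surface, although calcium can bridge them. We would have to lose most of the LPS to blunt a 100 ng/mL dose. Poly(I:C) at 1 µg/mL is more sensitive to delivery, but that only needs following up if its response shifts.

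We can therefore run this as planned. We disperse the spheres freshly, add them to immature cells in serum-containing medium, and harvest all wells identically at about 24 hours. After Fc blocking, we gate live CD11c-positive singlets, recording viability and each marker's median fluorescence, with unstained particle-treated cells for background. We then compare each condition with its particle-free partner from the same mouse. Higher markers with spheres alone indicate material-induced maturation, while shifts with an agonist indicate an enhanced or dampened response, remembering that LPS may be near its ceiling. If markers stay unchanged, viability holds and the agonists work, we can say the spheres neither trigger nor impair maturation by these markers at this dose.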